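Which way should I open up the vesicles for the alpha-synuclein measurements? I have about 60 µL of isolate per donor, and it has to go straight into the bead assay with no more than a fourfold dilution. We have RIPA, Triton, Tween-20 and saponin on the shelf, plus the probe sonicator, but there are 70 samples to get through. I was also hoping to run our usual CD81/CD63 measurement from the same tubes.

Use Triton X-100 at 0.5% final, but take out the CD81/CD63 aliquot first. That assay needs both markers on the same particle, so Triton is likely to remove most of its signal.

1. Thaw on ice, mix gently and move 10 µL into your usual diluent for CD81/CD63. Run it that day if possible.
2. Transfer 45 µL to a low-binding plate and add 5 µL of 5% Triton containing 10× protease inhibitors.
3. Seal, shake for 30 minutes at room temperature and spin briefly.
4. Add 130 µL of assay diluent. This gives 180 µL at exactly fourfold overall, with about 0.14% Triton. Check that this covers your replicates and dead volume, and turn off any onboard dilution. If each replicate takes 100 µL, you will need single wells.
5. Put the same final Triton and inhibitor concentrations in the calibrators and blanks. Balance donor groups across plates, with a pooled control on each.

Before committing the 70 samples, test spare or pooled isolate with 0, 0.5 and 1% Triton. Choose the lowest concentration at which alpha-synuclein plateaus, with 80 to 120% recovery of spiked alpha-synuclein.

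RIPA is the fallback if Triton leaves vesicles intact, but its SDS and deoxycholate can impair antibody binding at such a small dilution, so recheck recovery. Tween-20 at 10 to 15% can also expose cargo, if your assay tolerates the roughly 3 to 5% left after dilution. You would still need the separate aliquot, because that much Tween can inflate CD81/CD63, probably by making fragments that carry both markers. Saponin mainly makes pores, so release may be incomplete. Probe sonication at this volume risks heating, sample loss and carryover. If your assay won't tolerate detergent, three to five freeze-thaw cycles are workable, though less complete.

Free alpha-synuclein carried over during isolation will also be counted, so use the unlysed pool to judge how much signal really depends on opening the vesicles. If these isolates came from blood, flag hemolyzed samples, because red cells contain enough alpha-synuclein to swamp the vesicle contribution.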